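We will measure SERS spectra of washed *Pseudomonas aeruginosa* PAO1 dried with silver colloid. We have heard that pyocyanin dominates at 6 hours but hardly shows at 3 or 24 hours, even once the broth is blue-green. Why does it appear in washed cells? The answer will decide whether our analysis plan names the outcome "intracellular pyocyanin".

The cause is unresolved. Drying kills most cells, and those dried with colloid show holes, so it may release stored pigment. Pyocyanin could equally be bound to the surface or secreted after washing. The signal therefore cannot be reported as intracellular content.

We will harvest at 6 hours, adjust to optical density 0.3 and assign bands against a pyocyanin standard, with blank colloid and the filtered last wash dried alongside. A wash showing pigment will trigger further washing and remeasurement. Where only the cells show it, we will report the outcome as "cell-associated pyocyanin signal".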